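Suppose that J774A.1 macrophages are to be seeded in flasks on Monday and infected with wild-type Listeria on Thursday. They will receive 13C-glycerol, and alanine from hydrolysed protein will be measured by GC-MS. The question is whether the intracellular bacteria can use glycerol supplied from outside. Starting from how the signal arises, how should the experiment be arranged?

Grow the cells with glucose, but leave it out from just before infection until harvest. The reason follows from what enrichment measures.

Supplied glycerol must enter the host, its carbon must reach the bacteria, and that carbon must end up in new protein. For a fully labelled tracer, approximately:

13C excess in protein alanine = fraction of that alanine incorporated during labelling × fraction of its carbon drawn from the tracer.

The product can be near zero even in growing bacteria that are fully capable of using glycerol. All it takes is a small second factor. Unlabelled glycerol made by the host adds nothing to that factor, however much the bacteria consume.

This is a real difficulty in these cells. With 15 mM labelled glycerol and merely 2.5 mM glucose, host and bacterial amino acids stay unlabelled. Reduced host uptake or dilution by glucose carbon could each shrink the second factor, though neither has been shown to be responsible. Without glucose, the bacteria incorporate the tracer.

The macrophages impose the other constraint. A little glucose sustains them for days, whereas complete replacement damages them. The withdrawal must therefore be short, which gives these steps.

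1. Culture with glucose from Monday to Thursday.
2. Just before infecting, replace the medium with glucose-free RPMI containing 20 mM [U-13C3]glycerol.
3. Exclude glucose for the next six hours, checking host viability because no safe duration has been established.
4. Harvest, and hydrolyse bacterial and host protein separately.
5. Calculate 13C excess above natural abundance in each fraction.

The procedure works in practice, although it was not derived from a side-by-side test against glucose. Bacterial alanine reaches an excess of about a tenth, far above host alanine.

Finally, removing glucose may itself raise the second factor by increasing reliance on glycerol. Report Thursday's result as glycerol use in glucose-deprived cells.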